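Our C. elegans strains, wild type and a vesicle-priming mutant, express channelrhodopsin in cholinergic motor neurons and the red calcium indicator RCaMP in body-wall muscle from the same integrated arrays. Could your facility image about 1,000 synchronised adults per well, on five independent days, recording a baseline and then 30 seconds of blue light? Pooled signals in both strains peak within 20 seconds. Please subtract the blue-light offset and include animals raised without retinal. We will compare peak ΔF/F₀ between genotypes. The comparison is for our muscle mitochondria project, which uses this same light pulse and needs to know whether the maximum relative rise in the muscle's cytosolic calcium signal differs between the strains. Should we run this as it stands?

The main thing to check is whether a pooled peak ΔF/F₀ answers what your mitochondria project is asking, so I started with timing. A slow response in the priming mutant could look small if recording ended too soon, but both strains peak within 20 seconds of a 30-second pulse. Pooling can blur individual peaks, although the light gives every animal the same start time, and the population response is a reasonable measure for a project using that same pulse.

Next comes the optics. Blue light can leak into the red channel, which your offset subtraction addresses. Animals raised without retinal will reveal changes due to the illumination itself, including bleaching and the worms' own response to blue light. They won't reproduce channelrhodopsin-driven contraction, but collecting light from about 1,000 animals makes the signal much less sensitive to individual changes in shape or position, since shortening a muscle doesn't change how much indicator it contains.

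The shared integrated arrays remove differences in transgene copy number and insertion site, and dividing by baseline largely cancels differences in worm number and indicator abundance. The mutant could have different resting calcium, and RCaMP becomes nonlinear at high concentrations. Those would matter if you were inferring absolute calcium, but you are asking about the relative rise in the signal, which is what ΔF/F₀ reports.

I also considered that muscle can compensate for weak transmitter release by becoming more responsive, so the mutant's peak need not be smaller. That would undermine using this assay to measure vesicle release. For your purpose, any compensation is part of the muscle response you want to capture. Synchronisation limits age differences, and five independent days give you proper replication for the comparison.

None of these points calls for a change. Yes, run it as it stands, and compare peak ΔF/F₀ between the strains across the five days.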